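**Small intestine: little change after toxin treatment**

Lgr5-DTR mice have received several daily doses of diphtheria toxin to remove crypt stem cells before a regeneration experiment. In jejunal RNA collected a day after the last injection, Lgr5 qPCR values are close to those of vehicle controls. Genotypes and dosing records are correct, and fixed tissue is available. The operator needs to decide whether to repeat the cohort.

The usual first response is to repeat with more toxin. Count the target cells before doing so, because Lgr5 reflects niche signaling as well as cell number. In the stomach corpus, it can stay at control levels despite almost complete chief cell loss, probably because stromal Rspo3 induces it in survivors. Staining for gastric intrinsic factor reveals the loss there, whereas Lgr5 in situ hybridization does not.

That evidence is slim, results vary between labs, and intestine may behave differently, so test the readout locally.

1. Choose an independent stem cell marker, such as OLFM4 in mouse small intestine. A reporter driven by Lgr5 is not independent.
2. Count positive cells in well-oriented crypts from matched segments.
3. Calculate depletion as 1 − (positive cells per crypt ÷ vehicle mean).
4. Verify histologically that the slender cells between Paneth cells are missing.
5. Compare counts with Lgr5 over a pilot time course, since recovery can also conceal killing.

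If the cells are gone, keep the cohort despite the qPCR. If they persist throughout, investigate toxin delivery and activity.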